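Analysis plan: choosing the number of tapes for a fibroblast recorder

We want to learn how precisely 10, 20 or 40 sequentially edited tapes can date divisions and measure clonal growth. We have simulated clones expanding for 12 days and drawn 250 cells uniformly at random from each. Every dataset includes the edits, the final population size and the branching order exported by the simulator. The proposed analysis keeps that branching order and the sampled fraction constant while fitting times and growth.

The analysis will proceed as proposed. Dating a fixed tree can overstate growth when the tree was reconstructed by clustering and may contain misplaced cells. Our branching order is the one that generated the data, so that source of error is absent. Likewise, a counted sampling fraction is suspect when recovery or filtering may favor certain cells, whereas our draw is uniform from an exactly known total.

For each dataset, we will lock the exported topology, place the origin at 12 days and set the sampling fraction to 250 divided by the population size. We will fit node times under the editing model with a birth-death-sampling prior, then summarize net growth as birth minus death. For each tape number, we will tabulate bias, interval width and coverage against the generating values.

The results will describe precision when ancestry is known. They may be optimistic for real fibroblasts, whose ancestry will have to be inferred from the tapes along with the division times.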